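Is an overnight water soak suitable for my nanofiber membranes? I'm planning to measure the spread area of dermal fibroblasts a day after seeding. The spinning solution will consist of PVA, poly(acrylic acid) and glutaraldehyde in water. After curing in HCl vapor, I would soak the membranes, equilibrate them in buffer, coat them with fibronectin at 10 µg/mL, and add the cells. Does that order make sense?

Yes, that order is right, and water is fine for the soak.

Water causes trouble with these membranes when adhesion relies on a short peptide, such as RGD, mixed into the spinning solution. That peptide gradually leaches out, leaving normal-looking fibers on which cells clump or detach. In that case, you would make the first soak 12 hours in 1 M NaOH and then wash with medium.

Your spinning solution contains no peptide. The cells will attach to fibronectin, which goes on after the soak, so the water has no adhesive ingredient to remove. An alkali bath would add handling and washing with nothing to retain.

Fibronectin at 10 µg/mL supports spreading on this material. Cover the whole surface with the coating solution, since cells tend to aggregate on bare PVA as culture continues, and make sure the rinses have cleared the acid left from curing. Then go ahead as you planned: soak in water, equilibrate, coat, seed, and measure cell area the next day.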